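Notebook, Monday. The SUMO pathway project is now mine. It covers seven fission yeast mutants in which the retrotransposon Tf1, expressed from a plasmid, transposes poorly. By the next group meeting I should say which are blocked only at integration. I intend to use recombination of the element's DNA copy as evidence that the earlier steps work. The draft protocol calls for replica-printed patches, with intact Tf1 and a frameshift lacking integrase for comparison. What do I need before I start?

First I must add an integrase active-site mutant and measure it beside the frameshift. In this plasmid Tf1 system, stable but inactive integrase keeps roughly two-thirds of normal recombination, whereas losing the protein leaves about half. One of my strains could match the frameshift and still recombine less than a simple catalytic block allows.

Patches miss even twofold drops, so I'll induce for four days in liquid and divide recombinants by viable cells. All three elements get the same reporter and at least three independent isolates in the parental host. Both mutant elements must transpose at background level, and the active-site version must make a normal amount of integrase.

If the active-site mutant consistently scores higher, it becomes my baseline, with a cutoff drawn from replicate scatter. If the two agree, the frameshift will do. A low score won't prove an earlier block, so those strains go for direct measurement of the DNA copy.

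I'll also blot all seven for integrase and Gag, the structural protein. My shortlist will contain the strains that reach the baseline with neither protein down twofold or more.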